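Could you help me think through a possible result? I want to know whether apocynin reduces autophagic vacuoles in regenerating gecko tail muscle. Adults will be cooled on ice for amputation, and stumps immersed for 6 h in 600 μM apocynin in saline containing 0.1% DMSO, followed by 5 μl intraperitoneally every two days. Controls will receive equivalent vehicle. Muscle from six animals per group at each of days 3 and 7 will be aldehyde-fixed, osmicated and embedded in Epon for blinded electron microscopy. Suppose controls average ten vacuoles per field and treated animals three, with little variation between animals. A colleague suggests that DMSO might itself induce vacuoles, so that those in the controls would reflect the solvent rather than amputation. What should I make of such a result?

I'll start with what the DMSO could do besides dissolve the drug. It can disturb membranes and alter autophagy, but generally at concentrations nearer a percent or more. Here the stump meets 0.1% for six hours, days before sampling, and each injection at that strength delivers only 5 nanolitres of DMSO. In a gecko of a few grams, that is roughly one part per million. To explain the result, this exposure would have to produce most of the control vacuoles, outweighing an amputation that leaves cut fibres dismantling their contents. That seems very unlikely. Both groups also receive the same solvent, so it cannot by itself create the difference between them.

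Next I wonder about the ice, the saline soak and the fixatives. Cold and immersion can stress exposed fibres, and slow fixation can swell mitochondria into empty-looking profiles. These steps are shared, however, and brief chilling is unlikely to dominate three or seven days later. If I count only membrane-bound structures containing cytoplasmic material, at matched distances from the cut, preparation artefacts should not produce a consistent threefold difference.

Apocynin itself does more than its usual label suggests, since it can act as an antioxidant as well as inhibit NADPH oxidase. That limits what I could say about its target, but it would still be an effect of apocynin.

I would therefore take the result as good evidence that apocynin reduces autophagic vacuoles in regenerating tail muscle, by about 70% relative to vehicle. The solvent is not a credible source of the control count, and a saline-only group is not needed for this conclusion. I would word it as fewer vacuoles, because distinguishing reduced formation from faster clearance would take a separate flux experiment.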